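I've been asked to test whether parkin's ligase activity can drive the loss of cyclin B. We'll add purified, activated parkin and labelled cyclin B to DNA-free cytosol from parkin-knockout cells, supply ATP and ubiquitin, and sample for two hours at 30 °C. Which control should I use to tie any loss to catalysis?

Background from endogenous parkin is the obvious worry, but knockout cytosol has none.

A catalytic-cysteine mutant would be customary, though I'd be assigning everything it loses to a single activity. HIV integrase mutants made to lose RNA binding also lose a host partner, INI1, so their defects can't be pinned on RNA. Likewise, in cells, parkin C431S loses repression of cyclin mRNA, letting reduced synthesis pass for degradation.

That confusion requires a gene being transcribed. My tubes contain no DNA, the labelled cyclin is already made, and every reaction gets the same cytosol. Repression can contribute nothing.

I'll therefore use C431S, prepared and activated like wild type and added at the same concentration, alongside a buffer control. Faster loss with wild type alone will implicate ligase activity.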